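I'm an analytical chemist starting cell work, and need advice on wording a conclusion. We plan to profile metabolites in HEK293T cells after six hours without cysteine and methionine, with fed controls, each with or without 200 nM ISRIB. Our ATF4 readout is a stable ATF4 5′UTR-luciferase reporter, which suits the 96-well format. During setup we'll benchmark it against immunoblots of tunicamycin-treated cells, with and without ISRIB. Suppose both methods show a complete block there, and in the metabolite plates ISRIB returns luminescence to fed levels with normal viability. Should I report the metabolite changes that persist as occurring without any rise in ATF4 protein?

What does the reporter measure? It measures luciferase made under the control of the ATF4 5′UTR. Your sentence concerns endogenous ATF4 protein. That also depends on ATF4 transcription and protein degradation, which the reporter does not copy.

Could dying cells explain the low luminescence? Normal viability makes that unlikely. Could the ISRIB be inactive? The complete block with tunicamycin would rule that out.

Does that benchmark transfer to starvation, then? Here I hesitate. Tunicamycin acts through PERK while amino acids remain available. Removing cysteine and methionine activates GCN2 and also limits the materials for translation. Both routes phosphorylate eIF2α. But ISRIB works best at moderate phosphorylation and loses effect when the stress is strong. A complete block of one stress does not guarantee a block of another.

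Wouldn't the reporter reveal any escape? Not reliably. Making luciferase requires the two amino acids you removed. Reduced synthesis could offset continued induction and leave the light at fed levels. ATF4 needs those amino acids too. But its own mRNA can rise, and its normally rapid degradation can slow. So ATF4 protein could stay elevated while the reporter looks fully suppressed. Agreement under tunicamycin would not test this.

How sure am I? I cannot say that ATF4 will escape in your cells. I do consider it a substantial risk. It matters because you could label metabolite changes driven by ATF4 as independent of it.

I would not use that wording on this evidence. Write that the changes "persisted under ISRIB treatment that returned ATF4 reporter activity to fed levels." To go further, immunoblot endogenous ATF4 in matched fed and starved wells, with and without ISRIB, at an early time and at six hours. If ISRIB holds it at baseline there, you can report no detectable rise at those times.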